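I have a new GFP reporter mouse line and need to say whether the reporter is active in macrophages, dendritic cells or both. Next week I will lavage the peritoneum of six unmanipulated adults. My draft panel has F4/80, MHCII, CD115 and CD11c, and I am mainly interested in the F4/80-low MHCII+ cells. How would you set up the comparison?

Divide the CD115+ CD11c+ cells in that gate by intracellular RELMα before reading GFP. They include both lineages, so a CD115-only gate could credit dendritic cell fluorescence to macrophages, and CD64 or CD206 cannot sort this out. Surface-stain cold, fix, permeabilize and stain RELMα against a fluorescence-minus-one control, checking that GFP survives processing. Group RELMα+ double positives with CD115+ CD11c− macrophages, and RELMα− ones with CD115− CD11c+ dendritic cells. That second assignment has limited support, so show its GFP separately too and confirm by Flt3L dependence if your conclusion hinges on it.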